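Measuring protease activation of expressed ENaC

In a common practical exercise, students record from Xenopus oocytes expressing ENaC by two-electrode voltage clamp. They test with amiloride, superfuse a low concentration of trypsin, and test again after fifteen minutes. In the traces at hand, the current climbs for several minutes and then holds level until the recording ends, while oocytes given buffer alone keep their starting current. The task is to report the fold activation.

Borrowing the three-minute reading used for kidney tubules could understate this response by catching it while it is still rising. That schedule addresses two features of native mouse preparations. With 20 µg/ml trypsin, their current peaks early and then falls, and in the late connecting tubule and early collecting duct it also increases without treatment. There, one reads at a fixed early time and subtracts the mean normalized value of mock-treated cells.

These oocytes show neither behavior. Their activated current holds level, so waiting loses no signal, and their buffer controls stay flat, so waiting adds no drift. The ordinary plateau measurement is therefore correct.

For each oocyte, subtract the current in amiloride from the unblocked current, once before trypsin and once at the plateau. Divide the plateau difference by the initial difference to obtain the fold activation. Summarize these ratios across oocytes, and present the absolute currents and buffer controls alongside them. The result expresses how much current trypsin can recruit, which is different from counting uncleaved channels.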